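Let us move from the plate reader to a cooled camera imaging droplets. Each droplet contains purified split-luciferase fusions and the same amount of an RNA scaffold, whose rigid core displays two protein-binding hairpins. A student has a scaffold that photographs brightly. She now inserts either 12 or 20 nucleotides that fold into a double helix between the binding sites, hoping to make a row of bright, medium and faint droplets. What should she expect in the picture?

Light from a rigid scaffold depends on which way the bound fragments face, and each added base pair turns them about 33 degrees. Count pairs, remembering that her inserts supply both strands. Twelve nucleotides make six pairs, roughly half a revolution. Twenty make ten, nearly a whole one. She should therefore expect bright, dark and then partly bright. Flexible protein tethers seldom rescue fragments facing apart, while aligned fragments can still meet across a somewhat wider gap. The evidence for this comes from few designs, so she should image intermediate lengths to locate her own minimum.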